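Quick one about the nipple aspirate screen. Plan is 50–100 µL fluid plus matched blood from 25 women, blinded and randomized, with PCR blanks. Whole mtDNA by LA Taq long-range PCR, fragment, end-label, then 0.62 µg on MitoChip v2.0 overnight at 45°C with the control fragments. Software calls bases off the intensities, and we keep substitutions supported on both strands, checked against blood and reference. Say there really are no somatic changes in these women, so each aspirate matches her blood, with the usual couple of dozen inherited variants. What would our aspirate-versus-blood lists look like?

Resequencing arrays work best on abundant, intact, nearly uniform mtDNA, such as that from blood or cultured cells. The method relies on templates long enough to amplify, enough starting copies to represent the sample, and a sequence close to the tiled reference. Aspirate meets the last condition exactly as well as the matched blood does, but its cell content and DNA integrity vary.

Poor template could matter if only a handful of intact molecules seeded the PCR, allowing an early polymerase error or damaged base to become a substantial fraction of the product. However, even a few hundred cells supply roughly tens of thousands of mitochondrial genomes or more, and 50–100 µL is a generous aspirate. Long amplicons also disfavor most nuclear mitochondrial copies. A poor specimen is more likely to amplify weakly or fail than to give convincing false variants, and successful ones reach the chip as the same mass of PCR product as blood.

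Miscalling from intensities is the other concern. Across about 16,500 positions, a random error rate of one in a thousand would put dozens of false differences in each pair. However, troublesome positions, such as C-rich tracts and bases beside inherited variants, mostly become no-calls. Their behavior also depends on sequence, so it largely repeats in both samples and cancels. Requiring both strands removes much of the remaining noise, plausibly leaving roughly zero to one discordant call per pair.

The lists should therefore be empty or nearly empty. Each woman's couple of dozen inherited variants will appear against the reference in both samples and drop out of the paired comparison. Perhaps a few percent of positions will be uncalled, and these should count as missing data. Any isolated difference among the 25 pairs would probably be a borderline call or an inherited heteroplasmy near the detection threshold, and should be checked by sequencing a fresh PCR product from both samples.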